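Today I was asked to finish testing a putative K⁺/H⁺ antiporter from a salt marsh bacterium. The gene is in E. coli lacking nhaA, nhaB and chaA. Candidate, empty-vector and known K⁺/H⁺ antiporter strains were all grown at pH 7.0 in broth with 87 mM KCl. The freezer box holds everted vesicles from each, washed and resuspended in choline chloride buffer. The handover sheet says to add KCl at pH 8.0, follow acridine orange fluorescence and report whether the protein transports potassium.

My first thought is whether that 87 mM KCl matters. It would if I were scoring growth in alkali, because added potassium lets the empty-vector strain grow at pH 8.0, and moving to 8.5 can lose real positives. For that job I would omit KCl and read growth at pH 8.0 after 24 hours.

But I have washed vesicles. The broth only served to produce membranes, and it has been rinsed away. Nothing has to grow in my cuvette, where potassium is simply the substrate whose effect I watch. I can follow the sheet as it stands.

1. I will thaw the vesicles on ice and measure protein, so that each run gets the same amount.
2. I will dilute them into choline chloride assay buffer at pH 8.0 with acridine orange, keeping sodium and potassium out, and record a baseline.
3. I will start respiration with Tris-lactate and wait for the fluorescence to fall to a plateau. That quench shows that the vesicles have acidified. A preparation that won't quench can't tell me anything about antiport.
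4. I will add sodium-free KCl and follow the recovery of fluorescence. Purity matters because contaminating sodium could make a Na⁺/H⁺ antiporter look positive.
5. I will finish each trace with ammonium chloride to collapse the remaining gradient.
6. I will calculate percent dequenching as 100 times the fluorescence regained after KCl, divided by the fluorescence lost after lactate.
7. I will run replicates for all three preparations, including additions of matching choline chloride to check for dilution and osmotic effects.

The host's remaining transporters may give some signal, which the empty-vector vesicles will measure. If the known antiporter responds and the candidate consistently exceeds that background, I will report K⁺/H⁺ antiport. I see no reason to regrow the cells.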